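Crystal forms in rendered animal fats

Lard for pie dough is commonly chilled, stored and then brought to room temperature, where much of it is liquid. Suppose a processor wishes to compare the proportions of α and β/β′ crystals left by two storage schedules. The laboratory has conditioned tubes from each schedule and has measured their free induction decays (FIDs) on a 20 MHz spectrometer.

Most analysts first fit one function per phase. This can assign around a fifth of the signal to nonexistent α, apparently because one sinc describes β/β′ incompletely.

Instead, extend the FID with CPMG echoes and fit non-negative amplitude distributions. Limit α, exp[−½(t/T)²], to T = 11–13 µs. Represent β/β′ by exp[−½(Bt)²]·sin(At)/(At), with A = 0.145–0.190 rad/µs, together with 17–45 µs exponentials. Hold B at its best value for well-aged fat. Include semisolid (0.05–2 ms) and liquid (2–1200 ms) exponentials, then normalise the class totals. The estimates are approximate, and these cocoa butter ranges require confirmation by diffraction in lard.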